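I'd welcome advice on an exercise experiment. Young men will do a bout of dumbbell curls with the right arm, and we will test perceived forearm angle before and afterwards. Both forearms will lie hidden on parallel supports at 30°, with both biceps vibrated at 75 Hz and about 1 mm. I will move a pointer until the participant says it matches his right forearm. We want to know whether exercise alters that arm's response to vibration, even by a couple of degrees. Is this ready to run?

It needs one change. Point the left support out to the side, at a right angle to the right forearm and still 30° above horizontal. In your parallel layout, vibration of the left biceps takes about 2–3° off the right arm's extension illusion, despite the pointer. That is around a fifth of the illusion, and as large as the change you hope to find.

Before the curls, take a judgement without vibration and another 30 seconds into vibration, and calculate the shift towards extension. Repeat afterwards with identical support positions. Each man's outcome is his later shift minus his earlier one.

Is that sure to isolate the exercised arm? You can rely on it to remove most of the left arm's influence under these conditions, though a small part may survive. The explanation is less certain. The brain probably draws on the difference between stretch signals from aligned arms, but a nearby vibrator might instead distract or interfere through touch. Rotation helps in either case, so mark the outward position and use it before and after exercise.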